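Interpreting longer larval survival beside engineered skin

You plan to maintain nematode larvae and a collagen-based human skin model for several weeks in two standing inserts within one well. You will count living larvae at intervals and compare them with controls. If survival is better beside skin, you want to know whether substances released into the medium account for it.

The layout alone cannot establish this. Over weeks, cells can turn up in the larval insert and surround living larvae with cells and matrix. A healthy appearance does not rule this out. Once cells arrive, a soluble effect remains possible, but contact is no longer excluded. Laboratories do not all see the same thing, so verify separation under your own conditions.

1. Prepare tissue whose cells carry a stable marker unique to them, such as a genetic label.
2. Place some larvae beside it, and others beside cell-free gel in different wells.
3. Handle both sets identically for as long as the real experiment lasts.
4. Image the larvae. Marked cells on those beside the tissue indicate failed separation.

If cells have crossed, do not count on smaller pores, because the route is unknown. Start by trying filtered tissue medium on larvae housed elsewhere, which excludes the tissue's cells but removes two-way signalling and may lose unstable factors. For any unchecked run, leave new cells and matrix unattributed, and present the survival difference as a co-culture effect that may involve contact.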